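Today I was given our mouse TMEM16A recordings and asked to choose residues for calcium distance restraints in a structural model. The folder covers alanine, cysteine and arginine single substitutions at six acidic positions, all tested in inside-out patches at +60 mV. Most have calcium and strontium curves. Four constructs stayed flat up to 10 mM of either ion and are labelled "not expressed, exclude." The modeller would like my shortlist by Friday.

I cannot accept those exclusions yet. Reversing the charge of a calcium ligand can abolish the response to 10 mM calcium while leaving a channel that opens, so I might be discarding my best candidates. Strontium adds little reassurance, because it also prefers hard oxygen ligands and suffers from the same substitutions.

What I need is the activator that loses least to mutation, and wildtype potency will not identify it. Cadmium has a wildtype EC50 near 1 mM, against about 1 µM for calcium, yet it generally stays submillimolar to millimolar in mutants. It can open ones that neither calcium nor strontium can. It requires no introduced cysteine, so my alanine and arginine constructs qualify.

First, I will make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2, leaving out EGTA and every other chelator. The dose matters, since 100 µM hardly opens even wildtype.

Next, I will try 10 µM to 10 mM on wildtype and the worst mutants at +60 mV. I will fit I = Imax/[1 + (EC50/c)^h], with c as concentration and h as the Hill coefficient. Any curve lacking a plateau gives me only a lower bound on EC50.

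Then each new patch gets its calcium series, with cadmium at the end. I will confirm that the current washes out and that untransfected patches lack it.

If only cadmium works, that construct returns to the analysis as a surface channel with impaired calcium activation. I will not assume that the current is maximal or the site intact. If nothing works, I will mark it unresolved, especially where rundown is possible.

Finally, I will compare the substitutions at each position across all three ions. Positions with ion-dependent shifts and severe charge-reversal effects go on the shortlist, with a note that direct contact is suggested but unproven.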